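I could easily have called an adrenal tumour culture a failure after inspecting only its gel dome. According to my reading, though, cells migrate outward and the organoids develop beyond the edge, just where a routine harvest never reaches.

Brain imagers have a related blind spot. Once spoiled frames are cut, head motion calculated from the rest excludes the biggest jolts, flattering the scan. Both procedures leave out a distinctive portion and then speak for the whole.

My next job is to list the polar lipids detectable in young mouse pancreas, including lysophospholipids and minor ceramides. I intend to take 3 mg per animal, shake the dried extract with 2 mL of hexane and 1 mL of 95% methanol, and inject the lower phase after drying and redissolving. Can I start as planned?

My list would also describe only what survives a selection, so poorly retained compounds could pass for absent ones. The upper phase is my ground outside the dome, or my cut frames, and ceramides spill into it. I would lose the faintest from the inventory.

I will lower the water to 2% first. Ceramides across chain lengths give less than half their anhydrous-methanol signal at 5% water, but roughly three quarters at 2%. That is still wet enough to expel most triglycerides and cholesteryl esters, with phospholipids and hexosylceramides retained. I will dilute the cleaned extract less than a crude one, and save the hexane to search for doubtful species.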